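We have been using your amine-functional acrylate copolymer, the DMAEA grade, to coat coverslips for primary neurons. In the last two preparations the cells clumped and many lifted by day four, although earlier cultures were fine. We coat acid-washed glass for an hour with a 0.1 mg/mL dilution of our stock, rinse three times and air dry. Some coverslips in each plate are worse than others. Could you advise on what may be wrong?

The likeliest cause is an aged stock. DMAEA groups hydrolyse in water, losing the positive charge that holds neurons down. Dissolve dry polymer on the day, coat as usual, and plate promptly.

Variation within a plate may also reflect uneven cleaning or wetting. Rinse off the acid thoroughly, check that water spreads evenly on the glass, and keep coverslips separate and submerged during coating.

In your next preparation, compare old stock, fresh polymer and poly-D-lysine (0.1 mg/mL). If only the old stock fails, replace it. If all three fail, check the glass, cell viability and medium supplements.

The coating also hydrolyses in culture, so if only poly-D-lysine holds, or you need cultures lasting weeks, use that instead, ideally with laminin.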